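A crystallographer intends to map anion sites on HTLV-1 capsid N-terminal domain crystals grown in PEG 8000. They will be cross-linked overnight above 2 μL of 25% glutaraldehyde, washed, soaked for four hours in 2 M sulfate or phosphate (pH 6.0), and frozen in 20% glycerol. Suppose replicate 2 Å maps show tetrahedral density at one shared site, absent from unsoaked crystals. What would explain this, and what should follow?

Let's walk the crystal through each treatment. Glutaraldehyde arrives as vapour and reacts mainly with lysines, which could block a cationic pocket or damage the lattice. Moving from PEG into 2 M salt adds osmotic stress. But either problem would cost us diffraction or binding, and we have replicate 2 Å maps with an occupied site. Other sites might have been masked, but this one survived.

Could something else supply the density? Glutaraldehyde adducts would extend from a side chain, while glycerol and PEG give elongated shapes. None readily mimics a compact tetrahedron with a heavy centre at this resolution. A sulfonate buffer could, but it should show a tail and appear in unsoaked crystals too. The wash and glycerol step could also draw anions out if the cryoprotectant lacks salt, though that would weaken a site and could not create one.

That leaves the soak itself. At 2 M, even a site with a dissociation constant of hundreds of millimolar would fill, and pH 6.0 may help by partly protonating histidines. This limits what we can say about affinity in a cell, but it doesn't undermine a map of where anions bind.

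We should therefore read the density as sulfate or phosphate, according to the soak, occupying a real anion site. Their similar size and geometry let them use the same basic side chains and hydrogen-bond donors. Next we refine occupancies and B factors, calculate omit maps, and check whether a symmetry neighbour contributes ligands. Long-wavelength anomalous data can confirm the central atom, and a cross-linked, mock-soaked crystal at pH 6.0 completes the comparison. We can then lower the soak concentration, place the site on the assembled capsid lattice, and mutate its ligands in binding and assembly assays with the purified protein to see whether it recognises a cellular polyanion such as inositol hexakisphosphate.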